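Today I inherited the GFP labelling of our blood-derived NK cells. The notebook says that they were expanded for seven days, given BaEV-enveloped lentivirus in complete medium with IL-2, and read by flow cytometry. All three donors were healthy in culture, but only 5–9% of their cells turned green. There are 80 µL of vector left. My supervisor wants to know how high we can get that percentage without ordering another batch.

BaEV transduction of NK cells depends on the viscosity of the medium, and it is best near 3 centipoise (cP). Ours will be about 0.8 cP. Spending more vector would bring diminishing returns, whereas thickening should give around five to eight times as many green cells with little cost to their health.

I need a calibration first, because methylcellulose grades differ. I will dilute a 3% stock of the roughly 56 kDa polymer to 0.1–0.8% and time each dilution in a capillary viscometer at 37°C. Viscosity is about 0.69 × sample time / water time. Interpolating log viscosity gives me the percentage for 3 cP.

Each 200 µL well then needs 200 × that percentage / 3 microlitres of stock, with 100,000 cells, vector and 100 U/mL IL-2 included in the total. I will wash at 24 hours. I can skip Vectofusin-1, which is weaker alone and contributes nothing on top.

Support for this comes from few donors, so each of mine gets an unthickened control. I will count viable green cells nine days later, once carried-over GFP has faded.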